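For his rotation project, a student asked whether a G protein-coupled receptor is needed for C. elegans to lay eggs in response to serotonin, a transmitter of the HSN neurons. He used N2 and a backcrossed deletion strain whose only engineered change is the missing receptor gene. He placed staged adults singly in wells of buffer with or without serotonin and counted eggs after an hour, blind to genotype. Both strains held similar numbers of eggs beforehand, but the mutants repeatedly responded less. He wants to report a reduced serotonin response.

Most people would compare the homozygous mutant directly with N2, and that is the right analysis here.

Extra crosses are needed when HSNs are stimulated through the channelrhodopsin transgene wzIs30. Two copies disturb HSN development in some worms, possibly more often in a mutant, so one assays heterozygous offspring of transgenic fathers and checks their neurons. These strains carry no transgene, and the stimulus is serotonin in the well. There is no transgene dose to reduce.

He should therefore finish in the ordinary way. For each strain, he should subtract the mean count in buffer from the mean count in serotonin, then compare those two increases, with a confidence interval and with assay day taken into account. Animals that laid nothing belong in the analysis. His starting egg counts already argue against a simple shortage of eggs.

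He can report that the mutant responds less to applied serotonin. A second allele or a rescue would tie the defect firmly to the gene, although this assay alone will not reveal which cells need the receptor.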